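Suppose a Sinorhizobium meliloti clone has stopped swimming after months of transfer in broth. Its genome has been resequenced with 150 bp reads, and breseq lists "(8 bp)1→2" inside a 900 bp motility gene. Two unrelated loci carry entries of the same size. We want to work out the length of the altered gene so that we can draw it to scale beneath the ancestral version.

Most people would add eight to 900 and draw 908 bp. That assumes the two copies touch, which the call does not establish.

Consider how this bacterium's insertion sequences move. Many transposases attack the two target strands at positions t bases apart. An element of length E is joined between the staggered ends, and gap repair leaves the target on both sides. A gene of length L therefore becomes L + E + t.

Now sequence it. No read spans the element, and internal reads match copies already in the reference. Locally, the left flank ends with the target and the right flank begins with it. This is probably why breseq sometimes reports only t, although E is about a hundred times larger. If E were 1,300 bp, our interrupted gene would measure 2,208 bp.

A recurring target-sized duplication thus implies a probable insertion, though true tandem copies also occur. To find E, amplify mutant and ancestor from unique flanks, allowing extension for several kilobases. The products differ by E + t, so a barely shifted band means no element is present.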